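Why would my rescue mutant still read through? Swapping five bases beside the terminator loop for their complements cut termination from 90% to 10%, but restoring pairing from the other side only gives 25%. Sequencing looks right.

Most likely the five flipped pairs have damaged the terminator itself. As few as four beside the loop can do this despite unchanged pairing, GC content and U-tract, though the limit will depend on the hairpin. The reason is uncertain, but it may no longer fold fast or stably enough to catch the polymerase. Swapping both sides changes stacking and flips the loop-closing pair, which matters especially with a stable tetraloop. Next likeliest is that the new 5′ arm pairs with upstream RNA before its partner emerges. The original bases could also contribute to pausing, particularly if the stem is short.

First check that the two edits really pair antiparallel, since sequencing only confirms what you designed. Then compare wild-type and rescue hairpin energies in RNAfold, and refold with about 50 upstream bases, ending just before the 3′ arm. A weaker hairpin points to stacking, while a new upstream helix points to a folding trap. Normal energies don't rule out damage, so test both terminators without the upstream leader. If only the rescue leaks, the hairpin itself is at fault.

For the next attempt, swap one, two, then three pairs, starting at the end of your segment furthest from the loop, and make both single-sided mutants and the double. Use the smallest swap that disrupts termination singly and restores it in the double. If you find an upstream competitor, mutate that in your existing rescue too, as recovery would be good evidence for the trap.

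If neither works, compare them by single-round in vitro transcription. Recovery at low NTP concentrations, which slow the polymerase, would suggest a timing problem.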